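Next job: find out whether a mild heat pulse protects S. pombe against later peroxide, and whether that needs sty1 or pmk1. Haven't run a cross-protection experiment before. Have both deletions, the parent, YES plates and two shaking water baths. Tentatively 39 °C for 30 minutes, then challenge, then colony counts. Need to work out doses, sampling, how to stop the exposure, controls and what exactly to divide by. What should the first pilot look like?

Use the first pilot to find a peroxide dose that leaves about 1 to 10% of unprimed cells alive, since sty1Δ will probably need much less than the parent.

1. Grow all three strains in YES at 30 °C to OD600 0.3 to 0.5. Use freshly revived sty1Δ.
2. Split each between 30 and 39 °C for 30 minutes in prewarmed flasks, then return both to 30 °C for five minutes.
3. Challenge for one hour with 0, 5, 10, 25 and 50 mM fresh H₂O₂, adding 0.5 and 2 mM for sty1Δ.
4. Sample before heating, just before peroxide and at 60 minutes. Stop exposure by immediately diluting 100-fold in YES, ideally containing catalase at about 100 U/ml.
5. Make tenfold dilutions in YES too and plate promptly. Water or buffer might osmotically shock a cell integrity mutant like pmk1Δ, and normalizing won't cancel that loss if heat or peroxide changes it. Before using either, check its counts against YES for each strain and treatment. Spot the dilutions to find the range, then spread 100 µl for counts in later runs. Read after three to five days.
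6. Divide each peroxide count by the matching zero-peroxide count from just before challenge, so heated cells are compared with heated cells. Protection is primed survival divided by unprimed survival.

The before and after heat counts reveal killing by the pulse itself. If sty1Δ suffers, try 37 °C for all strains. If the parent shows no protection, extend the pulse to an hour.

Then run three independent cultures, comparing strains at doses giving similar unprimed killing. Reduced protection in a mutant supports a role for that kinase.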